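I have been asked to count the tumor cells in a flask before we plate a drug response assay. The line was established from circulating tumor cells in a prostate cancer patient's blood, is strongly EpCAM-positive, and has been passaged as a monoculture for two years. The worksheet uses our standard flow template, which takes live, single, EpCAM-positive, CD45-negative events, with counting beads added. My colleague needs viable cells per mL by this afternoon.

The origin of these cells makes me pause over the CD45 gate. In freshly drawn patient blood, some tumor cells carry CD45, possibly delivered by leukocyte vesicles, and this template would throw them away. For that material I would separate leukocytes with lineage markers and examine the lineage-positive, EpCAM-positive events before deciding about them.

This flask, though, has had two years as a monoculture. The CD45-positive fraction falls within days of culture, any borrowed protein is long gone after so many divisions, and there are no leukocytes to supply more. I have no reason to expect the gate to cost me tumor cells, and extra antibodies would add nothing to this count.

I will use the template as written. I will make a good single-cell suspension, stain it, add the beads and acquire. The concentration is the number of gated cells divided by the number of bead events, multiplied by the number of beads added and divided by the sample volume in mL. After allowing for any dilution, I can hand that figure over for plating.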